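Identity markers are validated on a few cell types, and unexamined types may display them too. O4, for example, ordinarily identifies the lineage that makes brain myelin. During reprogramming of rat fat stromal cells, it also appears on flat cells that have not fully converted, so an inadequate recipe can score well.

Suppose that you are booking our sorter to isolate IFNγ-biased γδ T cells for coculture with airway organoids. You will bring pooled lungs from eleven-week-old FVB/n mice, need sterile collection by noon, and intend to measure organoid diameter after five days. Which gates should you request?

A live sort trusts a surface stain to report function, just as O4 is trusted to report conversion. The standard request, NK1.1, would probably give you mostly IL-17-biased cells, whose effects on growth you would then ascribe to IFNγ producers.

This follows from an unexplained strain difference. NK1.1 favours CD27⁺, IFNγ-biased cells in C57BL/6J, but CD27⁻, IL-17-biased cells, particularly lung Vγ6⁺ cells, in FVB/n.

Ask us for live, single CD45⁺ CD3⁺ TCRδ⁺ CD27⁺ cells, with no NK1.1 condition. Adding one discards scarce cells and may concentrate contaminants. Bring a CD27 fluorescence-minus-one control, and allow for roughly 5,000 γδ T cells per lung, only a minority of them CD27⁺. Before coculture, check the enrichment by staining a stimulated aliquot for IFNγ and IL-17A.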